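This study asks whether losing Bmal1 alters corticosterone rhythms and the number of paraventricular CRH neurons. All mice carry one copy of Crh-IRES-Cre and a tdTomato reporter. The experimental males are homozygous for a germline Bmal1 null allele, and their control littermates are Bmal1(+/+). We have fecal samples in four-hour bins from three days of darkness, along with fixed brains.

We will analyze the heterozygous Cre animals as bred. A second copy matters when Cre must excise floxed Bmal1, because one copy can leave the protein and hormone rhythm intact, although reports are mixed. Here the null allele is inherited, and Cre only labels cells, so neither homozygotes nor homozygous Cre-only controls are needed. After routine confirmation by BMAL1 staining, we will compare labeled cell counts, Rayleigh clustering of peak times, and amplitude, defined as mean corticosterone at circadian times 10–18 divided by that at 22–6. Hormone differences will reflect whole-body loss.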